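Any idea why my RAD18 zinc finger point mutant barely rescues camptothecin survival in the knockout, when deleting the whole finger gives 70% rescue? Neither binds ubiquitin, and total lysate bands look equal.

My best bet is that the point mutation leaves a misfolded finger that compromises the rest of RAD18, whereas the deletion removes it cleanly. That is especially likely if you changed a zinc ligand, as in C207F. Since neither protein binds ubiquitin, lost binding alone can't explain the gap. Total lysate can look normal even when much of the protein is aggregated or fails to reach chromatin.

I'd first split cells expressing wild type, point mutant or deletion into soluble, nuclease-released chromatin and insoluble fractions, with and without camptothecin (1 µM for an hour is a reasonable start). Use benzonase before the final spin, or chromatin-bound protein will look like aggregate. Do immunofluorescence alongside, looking for nuclear exclusion or clumps. Both mutants may lose damage foci, so that alone won't distinguish them. If the point mutant is insoluble, mislocalized or scarcer on chromatin than the deletion, replace it with a surface substitution that spares zinc binding, such as D221A in human RAD18, and fractionate that too.

If it is soluble and reaches chromatin, or you already use D221A, it may be holding partners such as RAD6 or SLF1 in unproductive complexes. Compare their co-IP across the constructs, and express each in parental cells, where sensitization by the point mutant would suggest interference. UV-induced PCNA monoubiquitination is a useful check on general function, since it depends much less on the finger.

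The other possibility is a problem with that construct or line. Sequence the whole plasmid and check expression cell by cell, because a few bright cells can give a normal band while most remain unprotected. If you used single clones, repeat with fresh pools.

For now, the deletion is your more informative result, as 70% rescue suggests that ubiquitin binding by the finger makes only a partial contribution in this assay. Overexpression can hide a recruitment defect, though, so compare your bands with endogenous RAD18 and repeat the full dose curve at near-endogenous levels. Another contact, such as DNA binding by the SAP domain, might also cover for the finger, which you can test by mutating it with and without the deletion. If a well-folded surface mutant then matches the deletion, build your conclusion on those two.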